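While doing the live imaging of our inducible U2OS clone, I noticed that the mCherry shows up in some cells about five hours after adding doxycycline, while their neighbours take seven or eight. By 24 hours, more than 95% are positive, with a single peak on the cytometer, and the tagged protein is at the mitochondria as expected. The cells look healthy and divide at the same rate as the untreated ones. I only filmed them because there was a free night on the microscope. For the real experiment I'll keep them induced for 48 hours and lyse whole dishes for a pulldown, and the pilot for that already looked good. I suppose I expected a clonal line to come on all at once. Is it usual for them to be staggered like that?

Yes, that's entirely usual, and a spread of two or three hours is unremarkable for a dox-inducible clone. Clonal cells share the same integration, but they differ in cell cycle stage and in how much Tet regulator they contain, and transcription starts in random bursts. The mCherry also has to mature and build up before the camera can see it, so a cell making it slightly more slowly appears to switch on later.

The things that matter for your pulldown all look right. More than 95% positive with a single peak means there's no sizeable silent population, the protein is in the right place, and growth is unaffected. By 48 hours, a small head start will make little difference, and lysing whole dishes averages over it anyway.

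There's no need to reclone or synchronise the cells, so go ahead with the conditions from your pilot.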